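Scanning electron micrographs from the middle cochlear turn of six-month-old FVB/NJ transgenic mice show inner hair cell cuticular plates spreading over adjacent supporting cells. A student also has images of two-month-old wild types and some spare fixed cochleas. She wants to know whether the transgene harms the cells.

**Why does the usual comparison with young adults fail?** It confuses age with genotype. Despite good hearing, wild-type FVB/NJ plates can become larger and knobbed around four months and overhang their neighbors by six.

**Which reference does she need?** She needs middle turns from six-month-old wild-type littermates. These also check the age effect, for which evidence is limited to one colony.

**What if both surfaces look alike?** She should inspect radial sections by transmission electron microscopy. Normal plates stay uniformly dense, while diseased ones may be fragmented or pushed aside.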